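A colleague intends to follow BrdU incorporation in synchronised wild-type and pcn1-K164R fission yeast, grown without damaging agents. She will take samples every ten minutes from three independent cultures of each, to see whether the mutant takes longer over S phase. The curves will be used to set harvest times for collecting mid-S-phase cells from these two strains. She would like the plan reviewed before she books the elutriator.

This pair of strains causes trouble when its difference is read as the work of PCNA ubiquitylation. Undamaged K164R cells replicate slowly in bulk, whereas cells lacking the ligase Rad18 do not, and because labs' results are mixed, anyone making that attribution should check rad18Δ and the double mutant too.

Her curves, though, are for setting harvest times. She needs to know when K164R cells reach the middle of S phase, and that time is the same whatever makes them slow. Measuring the strain she will harvest answers the question directly, and no result from a ligase deletion could move her schedule.

She should use the medium, temperature and synchronisation procedure intended for the real collection, and keep sampling until incorporation levels off in both strains. For each strain, she can then note when incorporation begins and when it reaches half its plateau, and confirm that the cultures agree. The plan is approved with two strains, and she should harvest each at its own midpoint.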